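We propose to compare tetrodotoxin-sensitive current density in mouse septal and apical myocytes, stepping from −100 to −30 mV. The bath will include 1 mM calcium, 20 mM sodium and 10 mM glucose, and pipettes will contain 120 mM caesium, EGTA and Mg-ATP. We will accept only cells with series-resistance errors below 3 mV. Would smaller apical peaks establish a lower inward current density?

The customary objection is poor voltage control, which your acceptance limit addresses.

As reviewer, I also considered the concentrated ingredient shared by all recordings, since sheer quantity can magnify a normally trivial property. Caesium passes weakly outward through sodium channels. When the only inward flow is a trickle of calcium, as in sodium-free solution, that efflux can cancel it in the subtracted trace.

Cancellation needs currents of comparable size, however. Your bath supplies 20 mM sodium, giving nanoamperes of inward current at −30 mV, beside which caesium efflux is minor.

Internal caesium is appropriate for currents this large. Proceed as written, with identical solutions for both regions, and interpret reliably smaller apical peaks as lower sodium current density under this protocol.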